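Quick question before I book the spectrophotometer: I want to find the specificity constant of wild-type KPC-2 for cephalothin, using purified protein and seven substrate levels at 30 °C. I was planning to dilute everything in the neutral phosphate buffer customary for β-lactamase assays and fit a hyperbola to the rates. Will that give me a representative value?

It will understate the enzyme's efficiency about fivefold relative to dilute HEPES with salt. At pH 7, phosphate competitively inhibits KPC-2 (apparent Ki about 7 mM), so the customary 50 mM inflates Km. HEPES raises Km too when concentrated, so keep it low. Check your assay with replicate curves across 10 to 100 mM buffer, at one pH and with ionic strength evened out by NaCl, watching for shifting constants. Make your main measurement in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0.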